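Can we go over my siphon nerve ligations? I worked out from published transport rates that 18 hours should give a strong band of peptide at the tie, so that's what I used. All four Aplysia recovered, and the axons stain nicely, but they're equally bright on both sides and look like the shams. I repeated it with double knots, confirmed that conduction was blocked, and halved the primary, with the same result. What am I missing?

Most likely 18 hours is too short, and the band may never appear. Look instead for fading on the side cut off from the cell bodies. This probably reflects axon degeneration, which transport rates don't predict, and in Aplysia at about 15°C it can take three days to show reliably. Your repeat makes a loose tie unlikely.

1. Run a time course, since the timing may differ for your nerve and peptide. I'd try three, five and seven days, with two or three animals each and matched shams, at a recorded tank temperature. Compare each side with the same stretch in shams to tell loss from buildup. Distal fading indicates mostly central cell bodies, and fading on the ganglion side mostly peripheral ones.

2. Check right against the knot. An early band, if there is one, may span only 100 to 200 µm and hide under thread or thick sheath. Remove the tie after fixation, slit the sheath, and take unsaturated confocal stacks. Do this on your existing preps first, plotting intensity against distance from the tie.

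3. Allow for traffic in both directions. The siphon has peripheral neurons, so both sides could be supplied. Place two ties a few millimeters apart. If the middle segment fades while both outer ones stay stained, suspect two sources. Buildup outside both suggests two sources or substantial retrograde transport.

If a week still shows nothing, the cut axons may be surviving, or that peptide may turn over too slowly for staining to reveal transport. Backfill the nerve and double-label if you need the source, or radiolabel newly made peptide in the abdominal ganglion if you need to demonstrate transport itself.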